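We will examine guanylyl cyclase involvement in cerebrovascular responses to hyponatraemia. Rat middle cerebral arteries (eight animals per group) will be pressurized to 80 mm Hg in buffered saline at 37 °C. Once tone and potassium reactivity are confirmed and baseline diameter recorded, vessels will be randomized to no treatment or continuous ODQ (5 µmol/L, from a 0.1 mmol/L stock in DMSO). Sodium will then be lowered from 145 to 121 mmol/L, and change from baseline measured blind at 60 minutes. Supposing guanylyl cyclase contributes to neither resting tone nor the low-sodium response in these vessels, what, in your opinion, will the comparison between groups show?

The obvious expectation is that the groups will match. If guanylyl cyclase contributes to neither resting tone nor the low-sodium response, inhibiting it should leave the change in diameter unaffected.

That requires the treatment to do nothing except inhibit the enzyme, and the dilution is the difficulty. Reaching 5 µmol/L from a 0.1 mmol/L stock is a 1 in 20 dilution, so the treated vessels will sit in 5% DMSO while the controls receive none. That is roughly 0.7 mol/L, and fifty times the customary 0.1%. It adds roughly 700 mOsm/L, whereas lowering sodium removes only about 45. DMSO enters cells, so the osmotic shrinkage will be transient, but an hour at this concentration can also relax smooth muscle and disturb endothelial function. Because baseline is recorded before treatment, these effects will all enter the measured change. Randomization and blinding cannot remove them.

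A 10 mmol/L stock would bring DMSO down to 0.05%. Give the controls the same vehicle, and record a second baseline after equilibration, before lowering sodium.

As written, the expectation of matching groups does not hold. They will probably differ, most likely with the treated arteries losing tone and constricting less, although the size is hard to predict. That difference would look like guanylyl cyclase involvement but would be caused by the solvent.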